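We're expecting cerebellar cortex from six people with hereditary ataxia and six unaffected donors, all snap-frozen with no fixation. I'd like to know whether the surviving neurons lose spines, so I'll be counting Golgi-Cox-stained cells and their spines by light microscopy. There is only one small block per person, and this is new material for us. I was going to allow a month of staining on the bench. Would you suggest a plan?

Move the jars into ice water. In human cerebellum stored this way, a month on the bench gives only around a quarter of the neurons you would see near 0 °C, which wastes your small blocks. Heating to 37 °C leaves spines nearly invisible. Cut the thawed tissue 3 mm thick, keep it dark in Golgi-Cox, and refresh the solution on days 1, 8, 15, 22 and 28. Your longest dendrites will look about 15% shorter, a fair price for many more cells and spines. Keep all twelve samples on ice until day 30.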